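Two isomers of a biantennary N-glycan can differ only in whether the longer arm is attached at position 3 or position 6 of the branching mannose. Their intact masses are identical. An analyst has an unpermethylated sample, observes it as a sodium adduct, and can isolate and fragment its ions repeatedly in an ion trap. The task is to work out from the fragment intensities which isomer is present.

Start from where the signal arises. Sodiated glycans undergo cross-ring cleavage mainly at the reducing sugar, losing 60, 90 or 120 Da in proportions that reflect its linkage. The branching mannose must therefore become the reducing end. Since a residue that is still branched shows little of these losses, it must also carry only the longer arm.

Two cleavages are thus needed. One removes the core GlcNAc residues to give a C ion, and the other removes the shorter arm. Perform them in either order, isolate the product, and fragment it in helium at 30–40% normalized collision energy.

Both orders reach the same mass, but they give different 1→6 spectra. This step of the argument is empirical.

| Linkage and history | Losses of 60, 90 and 120 Da | 90-to-60 ratio |
|---|---|---|
| 1→6, core removed last or never branched | 5 : 3.5±1 : 1±0.5 | About 0.7 |
| 1→6, 3-arm removed last | 4 : 6±1 : 1±0.5 | About 1.5 |
| 1→3 | 90 at least five times each other loss | At least 5 |

Because the 90 Da loss leads in both the second and third rows, the tallest peak cannot identify the arm. Require fivefold dominance for 1→3.

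Because the second row resembles the first with extra 90 Da loss, a single reference turns a pure isomer into an apparent mixture, with roughly 30% of the cross-ring signal misassigned. Record the last cleavage and use its row. Suspect a mixture when the 90 Da loss lies above that range but below fivefold dominance.

Because the first two rows differ only in history, they supply a test. Return to the intact glycan and reverse the order, and a longer 6-arm should change rows.

The tolerances leave room for a minor isomer. The values are also not widely validated, so check both routes with a known standard on the instrument in use.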